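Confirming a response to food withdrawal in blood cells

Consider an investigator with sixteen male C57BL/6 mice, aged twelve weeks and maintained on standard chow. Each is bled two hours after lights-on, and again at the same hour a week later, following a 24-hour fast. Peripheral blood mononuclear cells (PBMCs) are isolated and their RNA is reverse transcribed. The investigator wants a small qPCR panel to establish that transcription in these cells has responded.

The choice of markers depends on species. For mice, measure Srebf1, Insig1 and Scd1, and expect all three to decrease. They belong to the SREBP-1 lipid synthesis pathway, which is repressed when insulin declines.

PPARα targets seem the natural choice, since fatty acids released by fasting activate that receptor, and they perform well in human PBMCs. In mouse PBMCs at 24 hours, however, Cpt1a and Slc25a20 show no clear induction, and Plin2 goes down. Relying on them can lead to discarding a sound experiment.

Three equations give the result for each gene.

ΔCt = target Ct − mean reference Ct

ΔΔCt = fasted ΔCt − fed ΔCt

Fold change = 2^(−ΔΔCt)

Group fold changes below one indicate a response. Verify the fast separately through reduced glucose and insulin, β-hydroxybutyrate around 1 mM and weight loss of roughly 13%.

This guidance rests on narrow evidence, and agreement between laboratories is incomplete. Test it in a local pilot, and revalidate it for females, other strains, other diets or other fasting durations.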